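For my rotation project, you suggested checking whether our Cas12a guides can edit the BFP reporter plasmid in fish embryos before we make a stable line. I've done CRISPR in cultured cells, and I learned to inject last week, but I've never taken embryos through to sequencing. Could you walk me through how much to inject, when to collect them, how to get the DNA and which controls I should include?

Inject about 10 pg of plasmid into the cell at the one-cell stage, then 1 nl of 5 µM LbCas12a RNP separately into the yolk, about 80 embryos per guide.

- Hold them at 34°C for four hours to help Cas12a, then at 28.5°C.
- At 24 hours, dechorionate, wash and collect three pools of twenty.
- Isolate nuclei, since unedited cytoplasmic plasmid can swamp real editing. Homogenize in ice-cold isotonic buffer, pellet at 10,000 × g, then resuspend and pellet twice through 1 M sucrose in PBS at 5,000 × g (all spins 8 minutes, 4°C).
- Digest with proteinase K and purify. Optionally, remove unreplicated plasmid with DpnI (the amplicon needs a site).
- Deep-sequence about 250 bp around the target.
- Include uninjected, plasmid-only and water controls, plus a proven guide tested against both its genomic and plasmid-borne target. That checks the nuclear prep, which is unproven for Cas12a.

Don't discard guides on low numbers. Retest those with a Tol2-integrated reporter, or in your cultured cells.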